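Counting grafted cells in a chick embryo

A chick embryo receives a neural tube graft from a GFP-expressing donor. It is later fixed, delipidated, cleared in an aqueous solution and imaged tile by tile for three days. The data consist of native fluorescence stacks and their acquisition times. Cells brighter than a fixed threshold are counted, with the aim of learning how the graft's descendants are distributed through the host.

Each recorded intensity arises from a cell's starting brightness B, reduced by its waiting time t and the n exposures it has received. Approximating both losses as exponential gives

I = B × 2^(−t/T) × 2^(−n/H),

where T and H are the storage and bleaching half-lives. Cells count only when I exceeds the threshold, so identical populations yield lower counts in later tiles. Gentler illumination increases H but leaves the storage term untouched.

We therefore want to raise B, T and H together. EDTP (Quadrol) at 1% by weight increases B by somewhat under half in cleared tissue and H by roughly a third in uncleared tissue. It appears to lengthen T too, although that evidence is mainly qualitative. Because it can diffuse out, put the same concentration in the matching solution, embedding gel and bath.

Both half-lives remain finite, so minimize exposure and test spare embryos against untreated and pH-matched controls. Measure retention, R = final intensity / initial intensity, with background subtracted and the baseline taken after equilibration. Fields viewed only twice estimate the storage term, while repeatedly viewed fields give the product of both losses.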